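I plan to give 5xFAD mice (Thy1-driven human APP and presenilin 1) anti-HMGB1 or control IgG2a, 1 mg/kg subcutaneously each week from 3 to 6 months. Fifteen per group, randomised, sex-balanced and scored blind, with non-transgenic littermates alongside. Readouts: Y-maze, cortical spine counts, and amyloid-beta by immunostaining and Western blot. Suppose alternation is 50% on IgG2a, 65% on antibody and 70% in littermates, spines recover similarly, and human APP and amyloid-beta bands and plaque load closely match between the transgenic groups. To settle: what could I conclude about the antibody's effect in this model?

My first question is whether the antibody could appear protective just by turning down the transgene. These mice depend on Thy1-driven expression, so reducing it would relieve the phenotype without telling me much about disease. But a reduction large enough to explain this recovery should lower human APP, and probably amyloid-beta and plaque load too. All three match between groups, so I can set that aside.

Next I wonder whether the Y-maze change could reflect activity or general wellbeing. Alternation is unreliable when mice enter few arms or circle, so I would check entry counts and turning bias in the same recordings. Still, that would have to account for a 15-point gain, and it would not readily explain the parallel recovery of cortical spines. The isotype control also covers repeated injections and general IgG exposure.

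Finally, matching bands and plaques do not exclude a change in a minor soluble amyloid-beta species. That limits what I can say about mechanism, but it leaves the benefit intact.

I would conclude that anti-HMGB1, given from 3 to 6 months, improves spontaneous alternation and cortical spine counts in 5xFAD mice without detectably changing APP expression or amyloid burden. Alternation rises from about chance to near the littermate level, closing roughly three quarters of the deficit (15 of 20 points). This fits protection downstream of, or parallel to, amyloid accumulation. It does not establish whether the antibody acts in the brain or the periphery, or whether spines were preserved or regrown.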